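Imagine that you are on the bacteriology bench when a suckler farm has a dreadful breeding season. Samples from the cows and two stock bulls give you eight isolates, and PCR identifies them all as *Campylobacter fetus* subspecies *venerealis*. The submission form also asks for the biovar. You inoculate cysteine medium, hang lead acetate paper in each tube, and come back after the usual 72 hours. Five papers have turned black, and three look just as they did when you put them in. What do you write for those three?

You write "pending". It is tempting to put biovar venerealis, the one that makes no hydrogen sulphide, but intermedius can take its time. Something like a fifth of its isolates would look exactly like this today.

So back into the incubator they go until day five. By then, most of the stragglers will have blackened their paper, and you call those intermedius. Is anything still white? Then you run the L-cysteine transporter PCR. A band at 310 base pairs says venerealis, while one at 714 says intermedius and outweighs the paper.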